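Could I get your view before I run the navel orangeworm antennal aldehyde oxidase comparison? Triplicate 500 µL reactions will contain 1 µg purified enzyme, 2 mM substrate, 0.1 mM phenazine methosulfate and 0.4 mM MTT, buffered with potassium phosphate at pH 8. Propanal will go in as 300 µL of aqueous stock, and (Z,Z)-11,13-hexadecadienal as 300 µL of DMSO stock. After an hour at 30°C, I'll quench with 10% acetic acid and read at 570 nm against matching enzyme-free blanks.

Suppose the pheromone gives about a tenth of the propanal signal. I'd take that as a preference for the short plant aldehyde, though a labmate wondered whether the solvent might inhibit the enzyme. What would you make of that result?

I wouldn't read that as a substrate preference, because your labmate's concern could explain the whole gap. Putting 300 µL of stock into 500 µL makes the pheromone reaction 60% DMSO, while the propanal reaction has none. Many enzymes tolerate a percent or two, but at 60% most lose much or all of their activity. That much solvent will also shift the buffer's effective pH and may change the dye chemistry.

Would the blanks rescue it? They subtract colour formed without enzyme, but they can't reveal activity that has been lost. And since only the pheromone tubes suffer, an equally good or better substrate could easily give a tenth of the signal.

I'd make a much more concentrated stock and match the solvent throughout. For example, 5 µL of 10 mM pheromone gives 100 µM in 1% DMSO. A C16 aldehyde won't stay dissolved at anything like 2 mM in that mixture, and may need a little mild detergent even at the lower level, so the propanal tubes should get the same. Then I'd compare initial rates over a range of concentrations, since preference is best judged from kcat/Km.

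First, though, try propanal with 0%, 1% and 60% DMSO, each against its own blank. That will tell you how much the original design would have cost and whether the enzyme tolerates the new conditions.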